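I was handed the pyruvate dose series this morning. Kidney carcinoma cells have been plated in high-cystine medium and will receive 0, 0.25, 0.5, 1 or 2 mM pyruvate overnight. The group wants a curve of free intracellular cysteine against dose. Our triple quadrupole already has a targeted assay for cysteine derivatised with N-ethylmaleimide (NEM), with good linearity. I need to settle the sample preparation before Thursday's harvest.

A Cys–NEM peak represents free plus reversibly bound cysteine, whichever instrument records it. Pyruvate holds cysteine as the thiazolidine 2MTDC, which releases it as NEM consumes the free thiol. Even at 0.5 mM NEM, I could get a flat curve while free cysteine falls.

I therefore need wells extracted in plain 80% methanol, reconstituted in proportion to cell volume. In these I will measure 1DC and 3GC, the irreversible conjugates of cysteine with triose phosphates. They share a precursor at m/z 194 in positive mode, as does carboxyethylcysteine, so I must establish transitions and HILIC retention with standards. I will plot each conjugate's ratio to its labelled standard, relative to zero pyruvate.

Falling conjugates, rising 2MTDC in unspiked aliquots and undiminished Cys–NEM in parallel wells would indicate sequestration. I must also measure triose phosphates and conjugates in spent medium, since altered supply or export could mimic this.

The curve will give no concentrations. Validation is still narrow, so I will check that extra cystine raises both signals and erastin lowers them.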